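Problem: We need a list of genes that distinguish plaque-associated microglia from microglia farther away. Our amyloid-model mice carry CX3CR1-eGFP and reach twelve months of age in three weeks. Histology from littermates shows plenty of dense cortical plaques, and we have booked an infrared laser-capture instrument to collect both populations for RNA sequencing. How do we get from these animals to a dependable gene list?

Solution: The list depends on how you harvest the brains. Plain snap-freezing usually leaves eGFP faint, while paraformaldehyde lowers RNA yield and quality. Unfixed, sucrose-treated tissue keeps bright cells identifiable and can give an RNA integrity number (RIN) above 8.

1. Perfuse with 20 ml of phosphate-buffered saline (PBS), then 20 ml of 20% sucrose in PBS, without fixative.
2. Refrigerate overnight in 30% sucrose in PBS. Freeze in −40 °C isopentane and store at −80 °C.
3. Cut 8-µm sections and use them within two days, moving them from −80 °C directly into 70% ethanol for one minute.
4. Stain plaques for one minute with 0.165% thiazine red in 75% ethanol. Give three 15-second rinses in 75% ethanol.
5. Dehydrate in 95%, 100% and 100% ethanol for one minute each, then two five-minute xylene baths.
6. Vacuum-dry for at least an hour and capture within three hours. Pool about 400 cells per population per mouse.

Evidence comes from one laboratory, so check visibility and RIN on a pilot slide. Confirm leading genes by in situ hybridization, because neighbouring processes are also collected.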